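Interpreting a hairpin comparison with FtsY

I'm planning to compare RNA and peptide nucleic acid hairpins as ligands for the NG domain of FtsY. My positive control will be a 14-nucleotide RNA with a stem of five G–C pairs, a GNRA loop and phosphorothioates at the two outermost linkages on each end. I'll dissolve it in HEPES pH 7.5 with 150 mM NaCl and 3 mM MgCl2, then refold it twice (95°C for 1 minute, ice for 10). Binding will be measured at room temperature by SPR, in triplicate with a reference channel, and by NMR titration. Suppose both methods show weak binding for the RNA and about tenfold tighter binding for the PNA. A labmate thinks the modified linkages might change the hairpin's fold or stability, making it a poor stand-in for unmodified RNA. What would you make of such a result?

The RNA begins as a mixture of stereoisomers, because each of its four phosphorothioates is chiral. These linkages lie at the open end of the stem, away from the GNRA loop, and each typically costs only around a degree of melting temperature or less. Five G–C pairs capped by such a loop should melt far above room temperature. To explain a tenfold affinity gap through misfolding, about 90% of the RNA would have to be unavailable, which these substitutions are very unlikely to cause. A direct effect on protein contact is possible, but sulfur more often increases protein binding, which would narrow the gap.

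During refolding, some RNA could be cleaved by magnesium at 95°C, or pair into a two-stranded duplex. Two minutes of heating near neutral pH should cleave only a small fraction, roughly a few percent, and snap cooling favours this stable hairpin. Duplex becomes more plausible at NMR concentrations, but would have to dominate in both assays. Adding magnesium after heating is an easy precaution, and the imino spectrum can confirm the fold.

At measurement, the PNA could stick to surfaces or aggregate, while the anionic RNA could be repelled by a carboxylated SPR chip. Either could distort SPR, although reference subtraction and 150 mM salt help. Neither readily explains the same ratio in solution by NMR, provided that the titration shows saturable shifts of particular resonances without general signal loss. Material lost to tube walls would make the PNA look weaker.

The result would best be taken at face value: the PNA binds the NG domain about tenfold more tightly than this RNA hairpin, which is a reasonable stand-in for its unmodified counterpart. Weak RNA binding is unsurprising for a tetraloop removed from the full signal recognition particle. Whether both ligands occupy the same site would require comparing the NMR perturbations or testing competition.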